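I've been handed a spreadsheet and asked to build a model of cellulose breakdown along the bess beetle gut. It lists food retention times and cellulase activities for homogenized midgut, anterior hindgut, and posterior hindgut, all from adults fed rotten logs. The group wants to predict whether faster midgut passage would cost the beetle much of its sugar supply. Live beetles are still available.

My first impulse is to multiply activity by retention time, but that assumes all the measured enzyme touches wood. These homogenates include the epithelium, which the peritrophic membrane separates from midgut particles. If most midgut cellulase sits there, I could overstate that region's input severalfold, and with it the cost of faster passage. No normalization will rescue that.

I need new inputs. I'll open each segment and the membrane in cold buffer matched to its pH, gently wash out the contents, and only then disrupt wall and contents separately. I'll assay both supernatants and detergent extracts of the pellets, because discarding particles could lose about half the anterior hindgut's luminal activity.

For each extract, I'll calculate rate × (extract volume / assayed volume) / beetle mass. Summed luminal values go into the model. Wall plus lumen should roughly match intact segments from spare beetles.

I can't borrow a correction factor, since the split is poorly known and varies among species. Even with my own measurements, the predictions will need checking against actual digestion.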